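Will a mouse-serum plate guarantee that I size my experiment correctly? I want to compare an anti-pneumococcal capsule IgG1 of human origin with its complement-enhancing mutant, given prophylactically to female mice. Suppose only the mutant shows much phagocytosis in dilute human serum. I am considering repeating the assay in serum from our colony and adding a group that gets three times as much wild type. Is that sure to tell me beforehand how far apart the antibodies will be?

Most people size an equal-dose experiment from the human-serum gap, which can leave it underpowered. A wild type that seems almost dead on that plate can promote uptake in mouse serum and protect mice, with about triple the dose roughly matching the mutant. That is known for one pneumococcal antibody in pretreated female BALB/c mice, and it is a possibility for yours.

No, your fix is not sure to work. Mouse serum has not been established as a better predictor of protection, and the extra group yields only a rough potency ratio. Both are still worth doing.

Titrate the pair against your challenge strain in human and colony serum, at 2.5% and something higher, keeping the human neutrophils the same. Add wells with no antibody, irrelevant IgG and heated serum. If the raw fluorescence curves move closer together, budget for a smaller difference. If mouse serum supports nothing, verify its complement activity.

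However that plate turns out, run buffer, mutant, equal-dose wild type and triple-dose wild type, and let bacteremia and survival decide.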